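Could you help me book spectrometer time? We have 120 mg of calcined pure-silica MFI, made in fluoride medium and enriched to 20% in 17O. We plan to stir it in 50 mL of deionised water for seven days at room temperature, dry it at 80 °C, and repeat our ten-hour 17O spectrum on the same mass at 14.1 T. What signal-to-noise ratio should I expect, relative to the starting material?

Your label will spend a week beside a much larger, unlabelled supply of the same element. Wherever bonds can open and close between two such pools, atoms trade places and the small pool drifts towards the composition of the large one. The solid can look the same throughout, because each departing atom is replaced.

Here the small pool is your framework oxygen and the large one is the water. A fluoride preparation is too hydrophobic for its pores to fill at ambient pressure, but a little water still enters, and Si–O–Si bonds break and re-form. Another ten-hour booking would leave you with a noisier spectrum, which you might blame on the probe.

Pure-silica zeolites exchange oxygen with liquid water even when no silanols are detectable, and diffraction and 29Si NMR may barely change. For MFI stirred for a week, allow for an exchanged fraction, f, of roughly 0.35. That leaves about 65% of your signal-to-noise ratio, and restoring it takes 1/(1 − f)², or 2.4 times, as many scans. The figure is a rough one inferred from label uptake. Use unlabelled MFI for the soak if you can. Otherwise, put a small portion through the identical treatment first, and provisionally book 24 hours.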